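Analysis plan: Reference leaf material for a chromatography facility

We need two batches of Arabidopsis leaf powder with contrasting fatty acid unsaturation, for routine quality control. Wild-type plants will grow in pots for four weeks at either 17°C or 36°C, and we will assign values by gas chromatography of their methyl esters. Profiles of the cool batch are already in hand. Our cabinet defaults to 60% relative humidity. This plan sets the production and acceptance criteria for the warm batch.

The natural first attempt is to turn up the temperature and water generously. Expect stalled or dead plants, probably because evaporation outpaces root supply. We will instead hold at least 80% relative humidity throughout, which permits about a month of vegetative growth at 36°C.

We will accept a batch only if loggers at rosette height confirm these conditions and new leaves keep appearing. Failure in drier air will prompt a humid repeat before we lower the temperature. Because the threshold rests on limited experience, we will pilot one tray first.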